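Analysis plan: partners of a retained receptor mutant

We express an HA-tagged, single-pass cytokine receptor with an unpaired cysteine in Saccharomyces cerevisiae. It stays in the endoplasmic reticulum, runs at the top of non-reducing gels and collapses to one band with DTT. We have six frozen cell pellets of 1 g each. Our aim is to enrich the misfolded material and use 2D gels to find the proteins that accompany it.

Dissolve the membranes directly in complete reducing focusing buffer, with no detergent wash beforehand. Enriching with Triton X-100, as one would for inclusion bodies, can enlarge membrane-anchored aggregates until this buffer no longer dissolves them. Most of the receptor could then be discarded in the last spin.

Each pellet will be processed as follows, with volumes as starting points.

1. Lyse in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF.
2. Remove debris at 800 × g for 5 minutes. A hard spin would also remove aggregates.
3. Pellet the membranes from the supernatant at 16,000 × g for 45 minutes at 4°C.
4. Leave them unwashed by default. If background is high, rinse with 1 mL of lysis buffer and respin. Include 1 M NaCl only to strip peripheral proteins, since it may remove large chaperones, and rinse it out afterwards.
5. Drain, add 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, and mix for an hour at room temperature. CHAPS is acceptable in this mixture, and DTT is required.
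6. Clarify at 16,000 × g for 45 minutes at 20°C. Retain the pellet, and add ampholytes to 0.5% to the supernatant.

Before focusing, we will boil the pellet in 4% SDS with DTT and blot equal proportions of both fractions for HA. Recovery is supernatant signal divided by the sum of both signals. Any added wash will be judged against an unwashed aliquot, because the evidence for the detergent effect is narrow and qualitative. An aliquot extracted without DTT and spun for the full 45 minutes will test for disulfide-linked material.

We will also blot the 2D gel, since dissolved receptor may not focus. Very basic partners may require non-equilibrium pH gradient electrophoresis.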